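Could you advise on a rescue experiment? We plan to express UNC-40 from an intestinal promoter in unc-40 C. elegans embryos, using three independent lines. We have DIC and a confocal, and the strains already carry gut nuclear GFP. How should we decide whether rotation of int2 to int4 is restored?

Your ready-made marker shows only one component of the thing that must move. Such partial signs can look normal while the harder task fails. In fly testes, the actin cones that separate sperm can travel normally without enclosing them in membrane.

Likewise, your nuclei can reach dorsal and ventral positions inside cells that never rotated. Nearly complete failure then looks mild, and an ineffective transgene could pass as a rescue.

Score cell boundaries instead. Add intestinal and general membrane reporters in different colours, and reslice stacks taken at 395–440 minutes. Both boundaries must move the same way off the midlines, leaving dorsal and ventral cells. Include transgene-free mutants, whose int3 and int4 should almost always fail. Track left/right identity every eight minutes from before rotation, because mutant int2 sometimes turns backwards, and that isn't rescue.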